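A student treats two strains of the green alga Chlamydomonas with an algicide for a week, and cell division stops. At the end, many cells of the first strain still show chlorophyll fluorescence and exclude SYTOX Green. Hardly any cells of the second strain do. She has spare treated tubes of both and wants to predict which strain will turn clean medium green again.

Question 1: Does the staining identify the strain that will recover?

No. Arrested cells can keep their pigment and membranes yet never divide, however long she waits.

Question 2: Could the second strain recover more often?

Yes. A few competent cells can repopulate a tube, so the ranking could reverse.

Question 3: What should she measure?

She should wash independent tubes of each strain and check weekly for multiplication until a preset deadline. She should then compare the fractions regrown, with binomial intervals, and repeat this for any other dosing schedule.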